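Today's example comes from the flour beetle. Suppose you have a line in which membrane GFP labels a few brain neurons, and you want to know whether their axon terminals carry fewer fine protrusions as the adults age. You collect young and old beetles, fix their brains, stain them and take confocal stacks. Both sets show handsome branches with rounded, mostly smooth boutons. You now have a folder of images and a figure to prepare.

A quick conclusion that age makes no difference would treat smooth boutons on a slide as smooth boutons in life. In adult Drosophila, the boutons of s-LNv clock neurons bear numerous thin filopodia, and fixation removes them while leaving the overall shape convincing. Probably such narrow membrane structures are poorly stabilised. Once they have gone, neither amplification nor super-resolution helps. That evidence comes from one fly cell type, so for beetles you must check by looking at unfixed tissue.

First, give both ages the same reporter, copy number and temperature. A membrane label may itself influence remodelling, and so may warmth or cold. Schedule young and old animals alternately, at the same hours, over several days.

Next, dissect a single brain in suitable physiological saline without tugging near the terminals. Leave out fixative, detergent and mounting medium. Stick it to poly-lysine-coated glass with the terminals facing the lens, and put spacers under any coverslip.

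Then image the GFP's own fluorescence at once, using a high-aperture water-immersion lens, gentle illumination and fast stacks. Write down the delay. A quarter of an hour is a starting target, but set your real limit by imaging pilot brains repeatedly until they bead, swell or show drifting counts.

Score coded images for branches, boutons and filopodia separately. Report filopodia per bouton and per terminal, with each beetle counting once. Check that the numbers follow neither delay nor brightness. Confirm important differences in arbor shape with a cytosolic label, although it may miss the finest processes.

Finally, fix terminals you have already imaged and count again. Fixed count divided by live count gives retention, which you need at both ages because losses may differ. And remember that even a fresh explant may behave differently from a brain inside a beetle.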